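A sample goes on reacting for as long as its ingredients and conditions allow. During weeks of crystallisation from wet ethanol, for example, a normally stable trifluoromethyl group can become a carboxylic acid. The crystallographer who trusts the original formula then fits the data to a compound that the crystal no longer contains.

Similarly, thawed, unfixed brain digests itself while soaking in warm Golgi-Cox stain, a metal salt solution that reveals neurons. Far fewer cells and spines appear than in tissue stained on ice. In both cases, elapsed time helps determine what is observed.

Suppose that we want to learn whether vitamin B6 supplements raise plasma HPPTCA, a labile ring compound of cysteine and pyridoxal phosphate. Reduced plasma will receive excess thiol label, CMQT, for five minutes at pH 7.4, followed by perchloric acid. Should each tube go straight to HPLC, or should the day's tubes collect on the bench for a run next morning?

Here too, reactive partners remain together. HPPTCA corresponds to the crystallising compound or the tissue, and acid with surplus label to the surrounding liquid, so we should suspect a changing signal. The remedy differs, however, because this change happens to create the substance being detected. Prompt injection would give low values throughout and could conceal an effect of supplementation.

The morning run is better. CMQT labels HPPTCA only slowly after acidification, probably because the ring must first open. Its peak rises for about five hours and then holds for at least 48, while cysteine's barely moves. Keep every acidified sample and calibrator at room temperature for at least five hours, with the surplus label still present. Then centrifuge at 12,000 × g for ten minutes and queue the supernatants.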